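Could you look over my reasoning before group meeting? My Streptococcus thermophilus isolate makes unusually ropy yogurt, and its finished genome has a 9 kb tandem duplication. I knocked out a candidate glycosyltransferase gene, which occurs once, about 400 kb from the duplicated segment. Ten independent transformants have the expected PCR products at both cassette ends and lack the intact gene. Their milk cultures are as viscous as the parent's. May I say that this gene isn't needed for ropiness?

Yes, within your assay's sensitivity. A duplication complicates knockouts when the cassette can enter either repeat, because nearly all recovered clones may spare the copy causing the trait. Your target occurs once, far outside the repeats, so your verified mutants have no second copy left.

Proceed normally. Ferment replicate milk cultures of the parent and several mutants to the same pH, measure viscosity at one temperature, and report the difference with a confidence interval. If that excludes a meaningful drop, call the gene dispensable under those conditions and move on.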